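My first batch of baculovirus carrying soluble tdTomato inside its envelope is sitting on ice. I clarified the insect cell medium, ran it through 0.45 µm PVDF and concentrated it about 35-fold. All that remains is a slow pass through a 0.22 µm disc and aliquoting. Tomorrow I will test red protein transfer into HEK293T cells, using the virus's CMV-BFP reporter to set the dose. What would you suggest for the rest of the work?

Leave out the 0.22 µm disc. Putting concentrated virus through a filter can cripple tdTomato transfer while hardly changing the BFP titre, so your dose check would miss the damage. Pushing slowly is no assurance against this.

You have already filtered at the right stage, when the virus was dilute. Now aliquot using sterile technique, culture a little for contaminants and remake the stock if it fails. Judge this batch, and any later handling change, by red fluorescence in cells at 4–8 hours, reading BFP separately at 24 hours.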